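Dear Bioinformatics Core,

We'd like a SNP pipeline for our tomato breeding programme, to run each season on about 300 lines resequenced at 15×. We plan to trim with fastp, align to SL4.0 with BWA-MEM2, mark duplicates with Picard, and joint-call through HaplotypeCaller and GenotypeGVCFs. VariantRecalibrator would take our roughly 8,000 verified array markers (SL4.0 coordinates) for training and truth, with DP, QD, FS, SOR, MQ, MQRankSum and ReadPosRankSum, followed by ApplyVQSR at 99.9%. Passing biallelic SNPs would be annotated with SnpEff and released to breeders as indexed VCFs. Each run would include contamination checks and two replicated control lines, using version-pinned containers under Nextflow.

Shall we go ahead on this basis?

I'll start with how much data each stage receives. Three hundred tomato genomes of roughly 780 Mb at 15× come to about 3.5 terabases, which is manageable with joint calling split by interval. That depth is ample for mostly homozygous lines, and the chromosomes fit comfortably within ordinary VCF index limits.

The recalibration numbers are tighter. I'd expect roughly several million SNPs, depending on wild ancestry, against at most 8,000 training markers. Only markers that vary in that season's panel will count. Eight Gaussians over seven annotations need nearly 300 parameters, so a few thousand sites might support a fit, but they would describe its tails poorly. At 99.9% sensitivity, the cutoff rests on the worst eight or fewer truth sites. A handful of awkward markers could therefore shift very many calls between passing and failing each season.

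What will those worst markers look like in your reads? Array verification shows that a polymorphism exists, but not that short reads measure it well. Some markers will probably lie where reads map ambiguously or show strand bias, and it takes only about one in a thousand to set your cutoff. VariantRecalibrator uses your callset's annotations at those positions, so it would learn that artefact-like values are acceptable, then lower the threshold far enough to retain nearly all such sites. Across millions of candidates, that risks passing many false SNPs.

Replicated lines could miss this, because systematic mapping errors recur in both copies. A stricter tranche would leave the model mistrained, and adding good markers would leave the bad ones in the truth set. Removing the bad ones addresses both problems, and should steady the cutoff while leaving thousands of sites for the fit.

I'd go ahead with one added step each season. Extract the marker records from the raw joint calls and drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Confirm that several thousand survive, then use only those as both training and truth to recalibrate the full raw callset at 99.9%.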